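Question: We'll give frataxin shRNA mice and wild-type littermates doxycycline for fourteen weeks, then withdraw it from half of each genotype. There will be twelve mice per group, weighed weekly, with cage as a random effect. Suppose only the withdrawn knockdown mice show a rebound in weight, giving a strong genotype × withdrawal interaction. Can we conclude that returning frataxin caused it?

Best answer: Your withdrawal factor bundles two events, release of the knockdown and loss of a drug. An interaction shows that the genotypes respond differently to the bundle. It would appear just as readily if one genotype were unusually sensitive to the drug.

That is plausible here, since doxycycline inhibits translation in mitochondria, which frataxin loss has already weakened. You could conclude that the syndrome is reversible, but might overstate frataxin's share. Such sensitivity is unproven and other groups' findings vary, so check for it.

Attribution needs frataxin restored during continued dosing. Randomize affected mice to an AAV encoding shRNA-resistant frataxin or to empty vector, using a dose piloted for near-normal expression without cardiac overload. Retain withdrawal as a comparator, and track weight and tissue protein for about twelve weeks. Credit frataxin with the weight gained over empty vector while doxycycline continues.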